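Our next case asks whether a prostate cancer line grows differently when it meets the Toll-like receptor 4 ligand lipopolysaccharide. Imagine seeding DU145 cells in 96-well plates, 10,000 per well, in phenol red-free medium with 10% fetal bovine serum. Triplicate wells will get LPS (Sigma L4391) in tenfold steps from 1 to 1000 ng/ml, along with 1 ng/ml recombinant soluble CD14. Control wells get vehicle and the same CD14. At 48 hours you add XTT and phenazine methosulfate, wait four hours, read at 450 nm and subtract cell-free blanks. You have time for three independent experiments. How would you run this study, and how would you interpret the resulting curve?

We might first wonder whether traces of bacterial lipoprotein, acting through TLR2, could drive a response. If we allow roughly 1% contamination, our 1 and 10 ng/ml wells would contain only 10 and 100 pg/ml, probably too little to matter, while LPS with CD14 is already active at those doses. Contaminants become plausible mainly near 1000 ng/ml, so our dilution series already shows how confidently we can credit LPS.

We therefore proceed as planned, mixing treatment positions, filling edge wells with buffer and keeping the controls subconfluent and within the assay's linear range. We average the blank-corrected triplicates and compare doses with vehicle, treating the three experiments as matched replicates, then plot percentage of control against log dose.

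A flat curve means no detectable effect at 48 hours, and a change confined to the top dose is weak evidence for TLR4 involvement. A reproducible rise or fall beginning at low doses means that LPS increases or decreases DU145 growth, measured as viable, metabolically active cells.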